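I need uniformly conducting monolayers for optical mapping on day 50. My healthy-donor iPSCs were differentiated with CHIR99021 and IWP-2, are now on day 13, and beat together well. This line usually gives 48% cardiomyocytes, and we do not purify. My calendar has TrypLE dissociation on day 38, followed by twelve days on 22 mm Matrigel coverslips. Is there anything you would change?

Bring the dissociation forward to day 15, two days from now, and give the cells 35 days on the coverslips. They will still be 50 days old at mapping, with well over the required 10 days of recovery. Unpurified cardiomyocytes lifted after about day 20 often regroup as islands that conduct slowly and drop beats, so your twelve-day rest would probably not rescue them. That cutoff has only narrow support across lines. To locate yours, replate a few wells on days 14, 18 and 24, then map them together on day 50.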